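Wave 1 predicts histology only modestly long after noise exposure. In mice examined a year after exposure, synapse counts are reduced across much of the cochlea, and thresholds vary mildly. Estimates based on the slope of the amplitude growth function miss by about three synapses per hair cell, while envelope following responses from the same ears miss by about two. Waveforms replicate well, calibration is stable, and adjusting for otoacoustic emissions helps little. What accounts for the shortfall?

Most likely nothing is wrong with your recordings, and the shortfall lies in using slope. Refit with wave 1 amplitude at 60 dB SPL, which can predict broad loss about as well as the envelope response.

- Slope depends on the levels fitted and on spread of excitation. Amplitude at 80 dB also tends to fall short, possibly because loud tones recruit distant regions. The best level may vary, so compare 60, 70 and 80 within training folds, checking that wave 1 is measurable in your worst ears.
- Wave 1 reflects onset firing and underweights the vulnerable low spontaneous rate fibers. The envelope response tests sustained synchrony across a wide region, which could explain any remaining gap.
- Histological sampling error limits both measures. Counting adjacent fields will estimate that floor.

I'd choose the main predictor after refitting and keep both only if that improves error on held-out mice. Bootstrap the gap by animal to check that it is real. Missing by two synapses per cell is already respectable.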